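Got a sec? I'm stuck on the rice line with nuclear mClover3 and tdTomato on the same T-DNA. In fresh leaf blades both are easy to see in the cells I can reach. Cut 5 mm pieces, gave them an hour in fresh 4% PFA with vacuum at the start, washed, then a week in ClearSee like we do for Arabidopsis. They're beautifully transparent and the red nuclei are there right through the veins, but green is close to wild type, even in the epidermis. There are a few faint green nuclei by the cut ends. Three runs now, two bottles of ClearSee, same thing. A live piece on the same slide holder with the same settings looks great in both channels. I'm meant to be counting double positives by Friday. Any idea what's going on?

My best bet is underfixation. In rice blades, mClover3 needs more thorough fixation than tdTomato to survive ClearSee. The mechanism isn't certain, but green surviving at the cut ends suggests that too little PFA is getting through the leaf surface.

Today, scrape the adaxial surface two or three times with a sharp razor, keeping it wet, and cut 5 mm pieces into fresh 4% PFA (in PBS, checked at pH 7.4, with 0.1% Silwet L-77). Fix for three hours under vacuum at room temperature, releasing and reapplying it five times at the start, then every 15 minutes. You need both the scraping and the full time, even if the pieces sink early. Run your old method alongside, and image both after washing and after a night in ClearSee, against a live scraped piece at matched settings and depth.

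- If green lasts only in the new pieces, it was fixation. Keep clearing, and count as soon as you can reach the veins. Young leaves take about four days, older ones up to four weeks.
- If green is gone before clearing, suspect the fixative. Remake it methanol-free, and check whether a few hours in fresh PBS restores signal.
- If even well-fixed pieces fade, ClearSee itself is the likely problem. Try overnight in buffered 50% glycerol instead.

For Friday, I'd also count fresh blades in buffer, since both colours work live. Use thin hand or vibratome sections, or scraped pieces with the scraped face towards the objective, checking that your cells are intact. Anti-GFP staining of fixed sections with a far-red secondary is another fallback. Find nuclei in red, then score green against wild type. Don't count the existing batches, as they'll give false negatives.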